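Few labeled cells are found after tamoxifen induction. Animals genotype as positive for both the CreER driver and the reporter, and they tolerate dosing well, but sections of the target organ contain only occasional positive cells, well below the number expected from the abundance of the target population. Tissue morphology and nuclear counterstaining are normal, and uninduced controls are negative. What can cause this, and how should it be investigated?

The likeliest cause is insufficient tamoxifen exposure for that driver, followed by poor detection, weak driver expression and an inefficient reporter.

1. Check induction. Dissolve fresh tamoxifen completely at 20 mg/mL in corn oil at 37°C, protected from light. A usual adult course is 75 to 100 mg/kg daily for five days, with collection a week later. Gavage or several weeks of tamoxifen diet are alternatives.

2. Check detection by staining existing sections with anti-GFP or anti-RFP. Native YFP is dim, and paraffin processing or alcohol fixation quenches fluorescent proteins. For new tissue, use a few hours in cold 4% paraformaldehyde, then sucrose and cryosectioning.

3. Check driver expression at the dosing age by Cre in situ hybridization or qPCR. Mosaic or silenced expression calls for different breeders or another driver.

4. Consider the reporter, since some recombine poorly, however bright the labeled cells look. When Cre activity is limited, even reporters at the same Rosa26 locus can differ more than tenfold. Ai14 is a sensitive replacement. The ranking may vary with the driver, so compare reporters in littermates given the same dose.

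Start with the antibody stain, including a target cell marker and known positive tissue, because it needs no new animals. If many more cells appear, detection was the problem. Otherwise, dose a proven CreER line alongside with the same preparation. Poor labeling in both implicates the drug or its delivery, whereas failure in only the test line implicates the driver or reporter. Confirm identity with driver-specific primers too, since generic Cre PCR misses colony mix-ups.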